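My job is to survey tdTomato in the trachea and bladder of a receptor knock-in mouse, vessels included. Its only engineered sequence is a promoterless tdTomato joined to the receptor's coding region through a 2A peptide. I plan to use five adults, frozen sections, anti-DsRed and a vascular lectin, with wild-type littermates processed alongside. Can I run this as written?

Red vessels in these organs make me ask whether I'm counting on anything to stay switched off. Suppression is often partial, and the remainder gets mistaken for the thing being measured. Electrophysiologists meet this in a chloride channel mutant whose supposedly disabled slow gate keeps closing and contaminates their fast-gate measurements. In my field, the stop-cassette reporter Ai65F can label tracheal, bladder and gut vessels without Flp, by an unknown route, so it needs reporter-only controls for each organ.

But that error requires a separate reporter that is meant to be held silent until a recombinase arrives. This mouse has none. There is no added promoter and no stop cassette, and tdTomato is translated from the receptor's own message. Wild-type littermates are therefore the proper negative, covering autofluorescence and stray antibody binding. I'll run the survey as written and score vessels like any other structure.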